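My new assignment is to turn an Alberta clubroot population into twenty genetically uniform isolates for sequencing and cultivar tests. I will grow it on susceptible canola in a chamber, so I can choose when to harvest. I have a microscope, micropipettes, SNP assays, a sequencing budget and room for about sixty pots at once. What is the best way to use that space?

Sixty single-spore pots could leave me mostly uninfected plants. One washed host cell's spores establish roughly nine times in ten and usually give about 1% mixed SNP calls or less, even when the parent tops 90%.

My leading explanation for the purity is that each cell is filled mainly by one genotype, with a squeeze on diversity during seedling infection as the runner-up. The dependable infection most likely reflects the 1,000–9,000 spores in a cell.

Here is one workable procedure.

1. I harvest at about five weeks, when spores are mature and decay has not started, and set tissue aside for parental DNA.
2. I digest chopped gall in 4 mL of protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes in the dark, at 22–23°C and 40 rpm.
3. Under the microscope, I pick intact, separate, spore-filled cells and move each through fresh water drops until I see no free spores. This needs the most care, since strays could carry other genotypes.
4. I vortex each cell in 100 µL of water with 40 small beads for 12 minutes at low speed.
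5. I apply each suspension to three six-day-old susceptible seedlings in one pot and harvest five weeks later.
6. I screen each isolate with markers showing both parental alleles. To confirm, I sequence purified spores to about 40×, with filters that retain mixed calls, and accept about 1% or less among called SNPs.

Using a gall mixed at two or more markers, I will also compare infection and purity in about ten pots each of single cells, matched bulk doses and single spores. Should the bulk doses prove just as uniform, dilution may serve in future.

Those thirty pots leave thirty for more washed cells. I will re-isolate anything mixed and send several clean isolates per gall for cultivar tests, because they can differ in race.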